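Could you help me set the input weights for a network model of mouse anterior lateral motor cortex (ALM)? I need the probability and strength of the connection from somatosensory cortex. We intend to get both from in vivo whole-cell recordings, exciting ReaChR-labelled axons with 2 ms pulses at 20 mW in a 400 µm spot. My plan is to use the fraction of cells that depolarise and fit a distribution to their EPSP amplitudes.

Separate direct responses from the rest before fitting either parameter. Late EPSPs probably reflect local firing, which your model will generate itself, so treating them as external input risks counting that excitation twice.

With your illumination, 1 mM tetrodotoxin on the surface of mouse ALM eliminates the late responses while early ones remain. Reserve some recordings for this treatment, verify that action potentials fail, and label cells that keep an EPSP as connected. Whether tetrodotoxin is sufficient by itself is less clear. Supplement it with 100 µM 4-aminopyridine in several cells whose response was lost. If any recover, take your labels from the combination, and if none do, dispense with the supplement.

Then compare those labels with pre-drug latency, taken from light onset to 10% of peak. Expect a division at 5 ms. If it is clean, apply it to the untreated recordings, and if it isn't, go on labelling pharmacologically.

For the model, divide the number of connected cells by all cells tested, describing latency-based connections as inferred. Fit the input strengths to drug-free amplitudes from the connected cells only.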